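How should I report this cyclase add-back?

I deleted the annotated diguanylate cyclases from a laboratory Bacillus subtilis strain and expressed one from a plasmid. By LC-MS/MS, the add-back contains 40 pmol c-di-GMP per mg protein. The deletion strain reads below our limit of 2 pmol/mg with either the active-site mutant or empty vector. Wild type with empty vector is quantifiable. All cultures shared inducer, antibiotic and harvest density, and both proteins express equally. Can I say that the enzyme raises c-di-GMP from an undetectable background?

Best answer: Yes, you can.

That claim gets into trouble when the inactive mutant is the only evidence for the background. A strain stripped of its annotated cyclases can retain roughly wild-type c-di-GMP, with possible sources including pseudogenes that encode a whole catalytic domain after an early stop. Expressing dead enzyme can make that pool undetectable, so the strain looks emptier than it is. Findings vary between labs, and the way to check any particular strain is to measure it with empty vector.

You did, under matched conditions, and it was below the limit too. There was no measurable pool for the mutant to hide, so proceed with the ordinary analysis.

1. Report the add-back's mean and spread across biological replicates, with wild type alongside for scale.

2. Enter both negative controls as less than 2 pmol/mg. Avoid entering zero, since a nondetect only sets a ceiling.

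3. Subtract the background. It lies between 0 and 2, so the net increase is between 38 and 40 pmol/mg, before allowing for replicate error. Either control gives the same range.

4. If you want a fold change, divide the add-back value by the detection limit. That gives 40/2, which you should report as at least 20-fold.

5. Cite the equally expressed mutant as evidence that the increase depends on an intact active site.

6. State the medium, induction conditions and growth phase. A strain that is undetectable in one setting may give signal in another, so a broader claim would need more conditions and an independent assay, such as a riboswitch reporter.

Nothing here calls for a pseudogene search or further deletions. You could write: "The deletion strain showed no detectable c-di-GMP accumulation under these conditions (limit 2 pmol/mg). Expression of the active cyclase, but not its inactive variant, raised the level to 40 pmol/mg."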